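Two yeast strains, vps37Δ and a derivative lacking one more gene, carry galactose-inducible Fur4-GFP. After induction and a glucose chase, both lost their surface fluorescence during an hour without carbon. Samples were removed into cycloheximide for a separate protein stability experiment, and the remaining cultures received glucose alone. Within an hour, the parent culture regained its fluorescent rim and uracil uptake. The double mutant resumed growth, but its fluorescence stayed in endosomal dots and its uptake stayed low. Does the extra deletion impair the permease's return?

Surface permease accumulates through synthesis and recycling, and leaves through internalization. With the promoter repressed, synthesis is small, so:

surface gain ≈ amount recycled − amount internalized.

Cycloheximide can erase the first term for Fur4, even in vps37Δ, making failed recovery uninformative in treated cells. Here the drug went only into samples taken away. The measured cultures received glucose alone, and the parent recovered.

Read the data as usual. Calculate 100 × uptake / pre-starvation uptake for each strain and compare the curves. Low uptake with persistent internal fluorescence supports impaired return in the double mutant.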